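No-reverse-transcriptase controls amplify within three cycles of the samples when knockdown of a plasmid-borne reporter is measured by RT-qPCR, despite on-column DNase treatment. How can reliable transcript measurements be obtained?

Your no-RT signal is almost certainly residual plasmid, which often survives on-column DNase. A gap of three cycles or less means DNA contributes at least 12% of the signal, enough to hide a strong knockdown.

For the next preparation:

- Use fewer cells and extract with TRIzol or acid phenol, staying clear of the interphase.
- Digest in solution with TURBO DNase, using 2 U for up to 5 µg RNA in 50 µL for 30 minutes at 37 °C. Add another 2 U, repeat, and clean up on a column. This can also rescue your existing RNA.
- If DNA persists, cut within the amplicon using a restriction enzyme before the DNase step.

Run no-RT controls for every sample at matched RNA input. Aim for a gap of at least five cycles (about 3% DNA), ideally seven, particularly in the knockdowns. Include a water control too: if it amplifies at a similar cycle, replace the reagents and set up away from minipreps. Normalise to a stable chromosomal transcript, and avoid subtracting a large background, which magnifies error.

If the gap stays small, reverse transcribe with a gene-specific primer carrying a unique 5′ tag, remove leftover primer with exonuclease I, and amplify with tag and gene primers to favour cDNA. A northern blot is the other fallback, since it distinguishes the transcript by size.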